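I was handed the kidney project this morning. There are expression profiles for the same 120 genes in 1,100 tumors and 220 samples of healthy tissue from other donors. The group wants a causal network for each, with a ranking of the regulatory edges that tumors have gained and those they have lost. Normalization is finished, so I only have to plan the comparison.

Gains and losses need different resampling. Simply comparing two graphs would mistake the tumors' extra statistical power for gained edges. Yet trimming the tumors generally hurts more, because true gains fade too.

So, with f as the fraction of refits containing an edge, I'll score gains as f(tumor) − f(healthy), bootstrapping all 1,100 and all 220.

For losses, I'll use f(healthy) − f(tumor subsets), repeatedly picking 220 tumors without replacement. Now trimming only weakens the term I subtract, so AUROC should hold or rise. Some apparent gains may still be faint shared edges.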